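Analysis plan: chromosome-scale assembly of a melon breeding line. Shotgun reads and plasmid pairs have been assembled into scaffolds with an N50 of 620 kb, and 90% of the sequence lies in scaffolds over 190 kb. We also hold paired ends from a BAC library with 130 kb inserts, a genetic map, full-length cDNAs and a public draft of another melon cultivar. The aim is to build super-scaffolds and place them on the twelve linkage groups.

A clone's two end reads connect whichever scaffolds lie one insert length apart, whether or not they are adjacent. If inserts are four to six times longer than scaffolds, the pairs skip neighbors and produce interleaved chains with inflated gaps. Such projects need intermediate links first, taken from a close relative's assembly or from fosmid ends.

Here, nine tenths of the sequence is in scaffolds longer than the 130 kb inserts, so pairs that leave a scaffold will usually reach the next substantial one. We will therefore link directly with the BAC ends, and the other cultivar's draft will not be needed.

1. We will align the ends and retain pairs in which both reads place uniquely.
2. We will join scaffolds where at least two independent clones agree on orientation and spacing.
3. We will anchor the super-scaffolds to the linkage groups and plot genetic against physical marker positions.
4. We will compare total span with expected genome size, count cDNAs aligning in one piece, and check that unplaced scaffolds are gene poor.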